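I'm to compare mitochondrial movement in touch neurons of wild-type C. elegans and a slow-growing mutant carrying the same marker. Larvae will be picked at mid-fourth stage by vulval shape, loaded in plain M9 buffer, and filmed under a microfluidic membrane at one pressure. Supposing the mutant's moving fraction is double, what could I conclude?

Developmental delay is the obvious objection, but staging by anatomy covers it.

These animals must also be stilled for viewing, and things introduced for observation can alter the activity observed. Heavily expressed slow calcium indicators, for instance, make certain mouse neurons more excitable. A doubling sounds especially familiar, since 3 mM levamisole roughly doubles the moving fraction in touch neurons, even under a membrane, while lowering anterograde speed.

But that requires a drug to reach the worm. Mine will meet only buffer, and both strains get the same pressure.

I'll proceed as planned, comparing per-animal fractions and reporting speed separately. If the difference holds statistically, I can conclude that twice the proportion of mitochondria move in the mutant under this restraint.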